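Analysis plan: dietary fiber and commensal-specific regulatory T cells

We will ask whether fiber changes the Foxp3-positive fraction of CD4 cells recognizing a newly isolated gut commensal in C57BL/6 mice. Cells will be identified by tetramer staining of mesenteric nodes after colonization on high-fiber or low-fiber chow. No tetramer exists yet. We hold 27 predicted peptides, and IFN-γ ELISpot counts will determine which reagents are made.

The diet comparison requires a working tetramer, so epitope selection will use peptide-immunized mice recalled with whole killed bacteria. Negative results from bacteria-immunized mice will not exclude candidates, because that response is probably divided too widely to reveal every useful epitope.

Three pools of nine will be used for priming, alongside adjuvant-only controls. Day 12 CD4 cells will be recalled separately with three-peptide subpools and killed bacteria. Promising subpools will be resolved in new mice.

For each mouse and stimulus, net spots will equal mean stimulated spots minus mean no-antigen spots. A candidate passes only if net peptide and net bacterial counts both exceed their adjuvant-only counterparts. Peptide counts alone will not determine rank, since they do not demonstrate natural processing.

This screen has little validation across species, so two passing candidates will become tetramers. Each must enrich more CD44-high CD4 cells from colonized than sham mice, with minimal CD8 binding. Only then will we compare Foxp3-positive fractions among binders between diets, accounting for cage.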